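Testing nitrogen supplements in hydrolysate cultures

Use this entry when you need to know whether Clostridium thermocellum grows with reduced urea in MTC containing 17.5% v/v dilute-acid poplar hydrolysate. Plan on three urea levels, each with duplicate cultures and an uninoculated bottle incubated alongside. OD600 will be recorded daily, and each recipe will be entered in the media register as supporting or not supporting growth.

Never reject a recipe on a flat or negative trace alone. C. thermocellum can make this medium pale enough to read below its blank, masking turbidity. Below-blank readings and visible paling are the basis for this, rather than measured color.

1. Accept strong rises against the ordinary blank, because they still indicate growth.
2. For flat traces, spin culture and blank samples without air exposure and promptly compare supernatants against water at 600 nm. A match means that fading is hiding nothing.
3. For lighter supernatants or negative traces, try subtracting the culture's own background. This is untested here but follows standard photometry.
4. Read the whole sample against water, centrifuge until clear, and promptly read the supernatant at the same path length, excluding air to avoid color changes. Collect these pairs from time zero to have a baseline.
5. Plot whole sample minus supernatant, including uninoculated bottles to reveal changes without cells.
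6. Confirm apparent or borderline growth by counts or pellet protein, because precipitate also pellets.

Register a recipe as supporting growth when it gives a strong ordinary rise or a confirmed corrected rise.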